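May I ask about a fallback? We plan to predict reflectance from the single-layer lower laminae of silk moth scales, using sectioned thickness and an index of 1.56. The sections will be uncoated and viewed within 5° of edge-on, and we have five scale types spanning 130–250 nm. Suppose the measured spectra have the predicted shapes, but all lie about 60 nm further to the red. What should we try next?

Most people would blame the viewing angle, but 5° conceals only about 1 nm of thickness, far too little.

The informative detail is that the miss would be the same throughout. Random handling errors scatter, whereas a steady displacement with the right shape points to a systematic gap between model and measurement. Repeating the procedure just reproduces it.

In your case, the ideal film would be predicting too blue, and you could lose weeks recutting sound sections or adopt an implausible index to force agreement.

Try an empirical calibration. Nymphalid butterfly laminae can show peaks and troughs 40–80 nm redward of calculation, the equivalent of 20–25 nm more thickness. Metal coating doesn't explain it either, and the mechanism is unidentified. Other groups' findings are mixed, so your moths need their own test. Pair spectra and sections for all five types, with at least twelve thickness readings across three scales each. Average the calculation over those thicknesses and your illumination cone. Then fit either a wavelength offset or a thickness offset on four types, and adopt it only if it predicts the fifth.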